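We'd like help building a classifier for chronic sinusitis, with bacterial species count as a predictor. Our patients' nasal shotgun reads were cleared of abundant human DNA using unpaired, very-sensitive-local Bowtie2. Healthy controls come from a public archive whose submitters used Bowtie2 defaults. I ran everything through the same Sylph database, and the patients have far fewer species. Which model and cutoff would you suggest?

Hold off on the cutoff, because your classifier could be learning the host filter. The settings used on your patients can by themselves reduce Sylph richness to about a third, with little movement in overall composition. Cross-validation will not expose this, since filter and diagnosis coincide in every fold.

Retrieve the patients' reads from before that step. Put both cohorts through two T2T-CHM13 workflows, default end-to-end and very-sensitive-local with independent mates, requiring both mates to survive. Match the archive's earlier cleaning step in your patients as well. The controls need the sensitive pass even though they are already cleaned.

Profile everything alike and compute 1 − (sensitive species count / default species count) per sample. Then fit a simple logistic regression within each workflow, and report the richness effect and held-out performance for both. If the gap closes with matched filtering, it does not support a disease marker. If it persists, consider other cohort differences next.

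Neither workflow is known to give the true count, so any eventual cutoff must specify its filter.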